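An activity that has been cut down can still be large enough to fool me. I've been reading about sugar specificity assays in which an isomer-shuffling enzyme is filtered away before a second enzyme is tested. Traces probably get through, converting rejected isomers into the accepted one, so that all of them seem to be substrates.

Yeast assays offer another version. A potent enzyme and its disabled mutant can both stop growth when strongly induced, probably because the mutant retains slight activity. Catalysis then looks irrelevant. In each case, something counted as zero apparently goes on turning over.

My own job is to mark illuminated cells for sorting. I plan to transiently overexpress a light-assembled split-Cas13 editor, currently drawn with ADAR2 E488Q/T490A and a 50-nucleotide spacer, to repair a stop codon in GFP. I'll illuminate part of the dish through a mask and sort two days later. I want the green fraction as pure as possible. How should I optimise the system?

I'm relying on an enzyme being idle while the cells are full of it. Even inefficient catalysis builds up visible product under those conditions. My unrecruited deaminase resembles the induced yeast mutant, so shaded cells could turn green and contaminate the sort. Unlike the shuffling enzyme, it can't be cleared out, because I need it.

What I couldn't have deduced is the ranking. Overexpressed hyperactive ADAR2 restores stop-codon reporters without a guide and dominates dark background, while the guide adds only slightly. E488Q/T490A increases leak together with induced editing. I'll confirm this for GFP by comparing reporter alone, the deaminase half with and without guide, and the full dark system. Then I'll compare wild-type and hyperactive domains at matched expression, taking the best light-to-dark ratio that leaves enough cells to sort. Spacer changes will wait until then.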